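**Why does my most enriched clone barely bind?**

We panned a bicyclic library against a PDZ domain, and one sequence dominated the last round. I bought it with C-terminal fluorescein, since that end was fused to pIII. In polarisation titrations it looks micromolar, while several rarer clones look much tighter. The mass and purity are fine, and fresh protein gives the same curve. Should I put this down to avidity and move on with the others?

**Best answer**

Not yet. Avidity does carry weak peptides through panning, but a tight peptide hampered by its dye would give you the same picture. Putting up with pIII says little about putting up with fluorescein, whose chemistry is quite different. None of your quality checks separates these explanations, because they all used the same conjugate.

Buy two more versions, one bare and one with the dye on the N-terminus through a short spacer. Repeat your titration with about 1 nM of the new conjugate. If it binds far more tightly, suspect the original label.

Then run the bare peptide by SPR. Without SPR access, compete it against your existing conjugate. Even that weak tracer works if you can add enough PDZ domain to bind 50–80% of it and fit the complete competition equilibrium with its measured Kd. A very tight competitor will only give you a limit that way.

Abandon the clone only if the bare version is weak too. This effect is thinly documented, so don't assume that N-terminal labels always win.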